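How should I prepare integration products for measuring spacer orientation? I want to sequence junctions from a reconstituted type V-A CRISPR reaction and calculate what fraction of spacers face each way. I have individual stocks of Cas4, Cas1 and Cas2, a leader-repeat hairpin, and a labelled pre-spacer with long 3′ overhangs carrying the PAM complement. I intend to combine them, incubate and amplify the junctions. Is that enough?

The usual one-pot reaction may leave you nothing to sequence. Although Cas1 activates Cas4 in some type I systems, it can switch off separately purified type V-A Cas4. The overhangs stay long, integration is undetectable, and whatever PCR recovers could be background.

Give Cas4 a head start. In magnesium buffer containing 1 mM DTT, treat about 10 nM pre-spacer with about 5 µM Cas4 alone for 30 minutes at 18 °C. Adjust dose and time until shortened DNA persists, because free Cas4 can destroy it. Then add 1 µM Cas1, 5–10 µM Cas2 and 150 nM hairpin for 30 minutes at 30 °C. Stop with EDTA and proteinase K. A co-expressed, co-purified complex is the alternative.

Before amplifying, confirm products by denaturing PAGE beside simultaneous and no-Cas4 reactions, since the order effect rests on qualitative evidence from one system. Then sequence both junctions, score PAM removal, and divide the reads in each orientation by all assignable reads. Pretreatment products remain uncharacterised, so a band alone cannot establish correct processing or orientation.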